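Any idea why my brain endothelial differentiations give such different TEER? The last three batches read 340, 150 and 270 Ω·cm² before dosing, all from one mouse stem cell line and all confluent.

First check how many days after seeding each batch was read. Mouse ES-derived brain endothelium can take about a week to tighten, well after confluence, so your 150 and 270 may still have been climbing. Feed and read daily, with a fixed interval between the two, and dose at the plateau, around days 5 to 10 depending on your line. Keep 10 µM retinoic acid in the feeds and coat consistently with collagen IV/fibronectin, since laminin-511 can give much lower resistance.

If all three had plateaued, most likely the differentiations are yielding different proportions of properly specified endothelium. Twofold swings are common, and a few contaminating cells can create leaks in a sheet that looks confluent. Starting cell state is the usual driver, so begin each batch from the same frozen bank, at a fixed passage and counted density, with the same serum and growth factor lots. Measurement differences usually contribute less, but keep temperature and electrode position constant and subtract a coated blank.

To separate these, follow the daily curve for your next batches and stain a spare insert from each for VE-cadherin and claudin-5. Similar plateaus on different days mean timing. A low plateau with unstained patches means poor purity, which CD31 sorting before seeding should help. Uniform endothelium with broken claudin-5 borders suggests immature junctions, so try astrocyte co-culture or about 550 nM hydrocortisone.

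Some spread will remain, so set TEER and tracer cutoffs in advance and compare treatments within each batch. Give a batch at 150 Ω·cm² the full week and check Lucifer yellow flux before writing it off, as it may still be tight enough. If your cells tolerate freezing, banking one large, good differentiation saves a lot of this trouble.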